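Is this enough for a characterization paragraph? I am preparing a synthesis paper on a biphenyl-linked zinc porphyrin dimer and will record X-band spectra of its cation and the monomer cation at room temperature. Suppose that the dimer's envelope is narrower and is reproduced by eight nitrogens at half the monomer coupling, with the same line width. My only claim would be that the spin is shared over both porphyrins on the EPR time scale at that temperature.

The usual approach is the averaged simulation you describe, and its weakness is that a good match says little about whether the same parameters will serve for kinetics. When people fit hopping rates for these cations, nitrogen-only exchange simulations can match poorly, perhaps through neglect of the modulated proton couplings, perhaps just through neglect of their static broadening. That job calls for ENDOR-constrained protons in the exchange model.

You are claiming only that the spin is shared on the EPR time scale, and neither explanation touches that claim. A spin that visits two equivalent porphyrins quickly enough couples to twice as many nitrogens at half the strength, and its envelope narrows by up to √2. Those are the features you suppose.

Record both spectra under the same conditions, overlay the simulations, and give the couplings and widths. Keep the words "on the EPR time scale", because hopping and coherent delocalization both produce averaging. You need no ENDOR for this paragraph, so publish the halved couplings and narrowed envelope as your evidence.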